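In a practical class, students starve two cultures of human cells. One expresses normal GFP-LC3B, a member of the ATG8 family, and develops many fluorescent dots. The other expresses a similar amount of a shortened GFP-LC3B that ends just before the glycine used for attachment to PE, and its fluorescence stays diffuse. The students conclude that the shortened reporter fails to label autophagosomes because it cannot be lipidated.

The shortened reporter lacks the very glycine that joins it to lipid.

1. When does diffuse fluorescence leave the blocked step uncertain? It does so when the protein could still be anchored to tiny, scattered membranes. Matched fractionation and a separate lipidation blot are then needed.

2. Could a lipidated pool of this reporter be hiding here? It could not, because the attachment site is missing.

3. How should the students proceed? They should compare dots per cell at matched settings and expression, and keep their conclusion. Fractionation is unnecessary for it.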